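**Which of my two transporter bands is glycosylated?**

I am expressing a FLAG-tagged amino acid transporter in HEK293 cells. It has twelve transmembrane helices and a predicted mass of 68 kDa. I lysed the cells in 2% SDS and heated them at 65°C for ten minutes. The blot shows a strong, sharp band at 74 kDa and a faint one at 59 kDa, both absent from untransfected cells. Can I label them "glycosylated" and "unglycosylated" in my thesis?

**Best answer**

Those labels could both be wrong. Hydrophobic helices bind SDS atypically, so your glycosylated monomer could be the 59 kDa band. Direct SDS lysis with heating, even at 65°C, can drive most of a transporter into a sharp aggregate band only about a quarter above the monomer. Untransfected cells would lack that band too.

Compare preparations first. Freeze-thaw cells with protease inhibitors and pellet the membranes at 100,000 g for 30 minutes at 4°C. Extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then spin again. Leave the supernatant in reducing SDS sample buffer overnight at room temperature. Run it beside the same cells prepared your way.

If your preparation strengthens 74 at the expense of 59, the upper band is probably an aggregate. If it persists unchanged with gentle handling, it may be a real modified form. Only then try Endo H and PNGase F on the mild extract, denatured at 37°C, with a mock digest. Aggregates can carry glycans, so a shift alone cannot identify the monomer.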